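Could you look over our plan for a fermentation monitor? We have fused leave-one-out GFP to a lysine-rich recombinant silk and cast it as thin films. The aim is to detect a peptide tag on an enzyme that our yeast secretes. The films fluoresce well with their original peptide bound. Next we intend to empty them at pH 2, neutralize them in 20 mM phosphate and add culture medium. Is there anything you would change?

The lysine-rich silk stands out because it is positively charged. On similarly positive Ubx fibers, emptied GFP appears to stick through negative residues around its pocket, blocking rebinding. Your dilute buffer would encourage that.

Include 1.0–1.25 M NaCl during both stripping and refolding. For Ubx, 0.5 M is inadequate and 1.5 M gives high background. That range is unproven for silk, so try 0.5–1.5 M in 0.25 M steps, with and without purified peptide. Choose the highest fluorescence ratio between the two before you introduce culture medium.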